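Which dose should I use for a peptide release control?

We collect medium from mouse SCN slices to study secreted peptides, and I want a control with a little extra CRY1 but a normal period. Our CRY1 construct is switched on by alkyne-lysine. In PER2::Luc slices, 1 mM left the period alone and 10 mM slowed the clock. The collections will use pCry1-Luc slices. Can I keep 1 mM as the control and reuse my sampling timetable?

Expect 1 mM to lengthen the period in pCry1-Luc, perhaps by nearly an hour, and 10 mM to give up to roughly double your previous lengthening. Your timetable would drift further off with every cycle. PER2::Luc carries luciferase fused to a binding partner of CRY1 and appears less responsive to added CRY1, whereas pCry1-Luc keeps PER2 native. Provisionally add 0.7–1 h to each treated period. The evidence is limited and the mechanism unproven, so pilot both lines with one virus batch, including lower doses, before calling any dose neutral.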